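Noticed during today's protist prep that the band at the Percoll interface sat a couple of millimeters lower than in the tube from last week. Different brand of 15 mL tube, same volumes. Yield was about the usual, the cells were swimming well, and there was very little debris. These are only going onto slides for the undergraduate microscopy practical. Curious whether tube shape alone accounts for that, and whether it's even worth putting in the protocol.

Yes, tube shape alone can easily account for that. Brands of 15 mL tube differ slightly in internal diameter and in the length of the cone, so the same volume stands at a different height, and the interface moves with it. With the usual yield, good motility and little debris, your prep is fine for the practical.

It doesn't need a protocol change. If the protocol currently tells people to collect at a particular height or graduation, just reword it to "collect the visible band at the interface."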